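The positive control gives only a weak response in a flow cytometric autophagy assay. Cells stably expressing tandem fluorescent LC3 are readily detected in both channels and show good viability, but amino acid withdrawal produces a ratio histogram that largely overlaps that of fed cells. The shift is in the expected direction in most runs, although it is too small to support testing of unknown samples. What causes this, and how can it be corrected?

The likeliest cause is that too little reporter reaches lysosomes during a short starvation to change the whole cell ratio. Run a 2, 4, 8 and 16 hour time course comparing fresh complete medium, EBSS and 250 nM Torin 1, each with and without 100 nM bafilomycin A1, to separate these possibilities.

1. The stimulus is too brief or incomplete. If the shift grows with time, adopt overnight Torin as the positive control. If only Torin works, wash twice before starvation and omit serum, which supplies amino acids.

2. The ratio cancels real flux. Lysosomes quench GFP but also degrade mCherry, so both can fall together early on. This may not hold in every line, so check each channel in existing files. If both fall and bafilomycin prevents it, score GFP loss (autolysosome formation) and mCherry loss (degradation) separately. Correct for nonspecific changes by dividing each starved/fed value by that of identically treated cells expressing mCherry-GFP without LC3.

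3. Reporter expression is too high. Excess cytosolic LC3 masks the lysosomal fraction. If dim cells shift more than bright ones in existing files, gate or sort for low to moderate expression.

4. Fed cells already have high flux. If bafilomycin markedly lowers their ratio, keep cultures below about 80% confluence and refresh the medium before treatment.

5. Handling erases the difference. Fixation neutralises lysosomes and can restore GFP fluorescence, so read cells live, kept cold and promptly after harvest.

If red stays stable, calculate red/green per cell on live singlets and compare medians across replicate wells, since overlapping histograms can still give a usable assay when the medians are precise. If Torin also remains weak, select several responsive clones or switch to HaloTag-LC3 processing, which gives a cumulative readout with little background.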